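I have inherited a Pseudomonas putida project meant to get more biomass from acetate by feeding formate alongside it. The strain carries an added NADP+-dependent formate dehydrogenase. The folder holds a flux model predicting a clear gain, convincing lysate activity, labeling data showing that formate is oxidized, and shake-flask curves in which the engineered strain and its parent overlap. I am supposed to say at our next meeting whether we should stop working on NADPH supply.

My first instinct is to say that NADPH isn't limiting, but those curves show only benefit minus cost. Formate inhibits cytochrome c oxidase, which can generate reactive oxygen species (ROS), and surplus NADPH might make that worse. Nothing in the folder would reveal such damage.

What I need most is four conditions: each strain with and without a scavenger, using at least three independent clones. I'll try 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock, and give the controls equal acetone. If the parent suffers, I'll reduce the dose. I'll stay with flasks, passage repeatedly and include carbon-free cultures, since reserves can fund about two doublings.

From final biomass, I'll calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with its confidence interval on the log scale. I need I above one, and I also need the treated engineered strain to beat the treated parent. If both improve alike, I have merely relieved general stress.

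The evidence for this masking comes from one yeast lineage, and other labs find that extra NADPH can move ROS either way, so I must measure ours. I'll stain for 30 minutes with 20 µM dichlorofluorescin diacetate, read at 485/535 nm and divide by OD. Masking predicts a raised signal that protection reverses. The mitochondrial stain used in yeast doesn't apply to a bacterium.

Any rescue needs confirming by another route, so I'll try inducing defenses with 10 µM menadione for six hours in preculture. If that agrees, we keep the construct and add superoxide dismutase or glutathione reductase, choosing by growth and ROS. I'll retest the combined strain, since individually helpful enzymes can raise ROS together, and check dry weight per substrate consumed.

Persistently high ROS would leave the question open. If ROS was never raised, or drops without better growth, I'll turn to in vivo flux, ATP and assimilation.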